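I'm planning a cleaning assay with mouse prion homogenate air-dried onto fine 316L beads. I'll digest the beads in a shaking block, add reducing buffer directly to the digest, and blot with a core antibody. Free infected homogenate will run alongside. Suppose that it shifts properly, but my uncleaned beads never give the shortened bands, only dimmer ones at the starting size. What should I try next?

Many people would suspect that the fragments were washed away, but adding buffer straight to the digest retains them.

Consider instead that your test of success has a single compulsory feature. Any real case without it gets labelled a failure, however often you repeat the work. In extract screens for proteins binding the nucleotide pppGpp, true binders can stay below a fixed threshold, probably because of background binding, and follow-up confined to hits never finds them.

Your threshold is the 6–8 kDa shift. Chasing it with ever harsher digestion could erase real signal or make you abandon a working assay.

Prion protein on steel can resist proteinase K while staying at its original size, possibly because adsorption protects the cutting sites. So try matched uninfected beads next. Run both sets undigested and after 25 µg/mL for 30 minutes at 37°C. Increase the dose only if uninfected beads retain signal. Once their strong starting bands disappear, accept the dimmer bands on infected beads as resistant protein.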